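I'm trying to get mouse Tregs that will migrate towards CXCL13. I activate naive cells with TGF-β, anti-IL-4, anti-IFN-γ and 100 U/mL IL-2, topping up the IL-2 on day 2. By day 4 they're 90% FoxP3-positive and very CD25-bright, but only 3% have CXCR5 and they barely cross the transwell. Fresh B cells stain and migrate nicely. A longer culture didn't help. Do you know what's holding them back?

My best bet is the added IL-2. Strong STAT5 signalling promotes Blimp-1 and suppresses Bcl6 and CXCR5, so your conditions make excellent Tregs while blocking the follicular programme. The B cells show that your stain and chemokine work.

1. Leave out the IL-2, including the top-up. TGF-β can induce both FoxP3 and CXCR5, and the cells' own IL-2 supports FoxP3 while permitting CXCR5. Seed 4 × 10^4 naive cells in 200 µL per anti-CD3/CD28-coated well, with TGF-β and both blocking antibodies from the start, since late TGF-β gives little CXCR5. Check both markers and viability on day 3.5 beside your usual wells. Expect a mixed population that may need sorting.
2. For Tregs you have already made, wash and replate with only TGF-β and the two antibodies, then check 48 hours later. In either culture, avoid anti-IL-2 and IL-6 plus IL-21, which favour CXCR5-positive cells lacking FoxP3.
3. If CXCR5 or migration stays poor, use retroviral CXCR5 expression. Transduce about 24 hours after activation, keep your current Treg conditions and include an empty vector control. For real Tfr cells, sort from immunised lymph nodes instead.

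CXCR5 staining does not guarantee migration, so repeat the transwell, first resting the cells off stimulation for a few hours. Use 5 µm pores, around 1 µg/mL CXCL13 and three hours in medium with 0.5% BSA. Include CCL19 or CXCL12 to check that the Tregs can move, and stain the migrated cells for FoxP3.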